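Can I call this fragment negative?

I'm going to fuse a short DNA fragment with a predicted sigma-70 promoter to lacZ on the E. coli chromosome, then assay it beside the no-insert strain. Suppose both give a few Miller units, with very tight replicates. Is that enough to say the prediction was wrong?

Best answer: Subtracting the no-insert reading is customary, but it can erase a real signal. That strain can read about twice as high as a fragment whose promoters are inactivated, so a working weak promoter may only bring your fragment level with it. Tight replicates don't help.

Change the conserved −11 adenine to thymine in every candidate −10 element facing lacZ, preserving length and junctions. Assay mutant, intact and no-insert strains together in one host, with at least three independent cultures each. A reproducible drop on mutation means activity. Until you have that comparison, call the result unresolved.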